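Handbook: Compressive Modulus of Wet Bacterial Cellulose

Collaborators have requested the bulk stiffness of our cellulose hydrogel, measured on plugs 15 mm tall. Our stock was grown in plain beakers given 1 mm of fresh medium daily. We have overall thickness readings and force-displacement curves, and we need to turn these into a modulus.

Such thickness readings can arise from stacked sheets, because feeding submerges floating pellicles and new ones grow overhead.

1. Section the stock vertically and push it sideways. If layers slide, withhold the modulus, because displacement includes gaps closing.

2. Regrow failed stock with stainless mesh fixed at the initial meniscus, feeding as before once the pellicle forms. Anchoring keeps growth continuous.

3. Use approximately 1 mm openings, checking attachment yourself. Cellulose cannot anchor in 0.2 mm openings, and 2 mm wastes more at harvest.

4. Fit stress against strain only for cohesive plugs, since these represent bulk material.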